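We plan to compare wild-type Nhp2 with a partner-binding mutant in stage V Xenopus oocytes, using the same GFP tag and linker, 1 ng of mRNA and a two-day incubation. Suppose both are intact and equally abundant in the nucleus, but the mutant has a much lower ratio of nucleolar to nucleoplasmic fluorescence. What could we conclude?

Most people would ask about the tag, but both proteins carry the same one, so it is controlled for.

A subtler issue is that you are scoring entry into a structure that already exists. That can make a real component look untargeted, probably when long-staying occupants leave it no room. It is why oocytes are a poor place to study tagged dyskerin, which shows no detectable enrichment there and needs embryos. For this to spoil your comparison, though, the normal protein would have to be shut out as well.

Yours is Nhp2, which does concentrate in oocyte nucleoli, so you have a real signal to lose. You could conclude that the altered residues contribute to nucleolar enrichment, consistent with recruitment through partner binding. Carry on in oocytes, subtract background, and compare the two ratios in unwashed nuclei.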